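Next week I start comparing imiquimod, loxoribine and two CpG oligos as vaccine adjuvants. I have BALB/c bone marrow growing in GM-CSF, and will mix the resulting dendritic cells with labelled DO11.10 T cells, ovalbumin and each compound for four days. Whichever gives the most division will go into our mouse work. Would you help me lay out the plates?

Give every condition, including antigen alone, four arms from the outset: solvent, 40 μM L-NMMA, 10 μM indomethacin, and the pair. Your compounds can halt division by inducing both nitric oxide and prostaglandin E2. L-NMMA blocks production of the first but achieves little until indomethacin blocks the second.

Calculate fold change over each arm's antigen-only wells, and assay supernatants for nitrite and prostaglandin E2.

Advance the compound with the least uninhibited suppression and mediator output alongside the rescued winner, since it could prove stronger in vivo. Evidence here is slim, so let expansion in mice around day eleven decide.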